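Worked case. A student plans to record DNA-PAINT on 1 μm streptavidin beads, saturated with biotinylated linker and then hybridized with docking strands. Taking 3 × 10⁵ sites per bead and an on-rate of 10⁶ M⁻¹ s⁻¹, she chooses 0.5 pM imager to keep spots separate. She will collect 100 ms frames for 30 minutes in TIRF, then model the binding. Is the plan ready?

Both the dose and the model rest on a figure for how much a surface can carry. On a tightly filled surface, the number of targets available to a probe may be far smaller, and a dose chosen for the larger number gives hardly any signal.

Each site here receives 0.0009 events per movie. The student anticipates 270 per bead, but should expect about one or fewer, even before allowing for TIRF seeing only the bottom. She could easily decide that hybridization had failed.

The plan needs changing. Such beads can present only hundreds of sites, roughly a thousandfold below capacity. This is known for one product, and the proposed cause, crowding, is untested.

She should start at 500 pM, giving 0.9 events per site, and dilute only if spots overlap. HILO illumination with an astigmatic lens will cover the whole bead. She should merge consecutive localizations into events, simulate event totals for different site numbers, and invert that relation bead by bead. Provided that noncomplementary beads give far fewer events, these counts replace the nominal figure in her model, with the on-rate unchanged.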